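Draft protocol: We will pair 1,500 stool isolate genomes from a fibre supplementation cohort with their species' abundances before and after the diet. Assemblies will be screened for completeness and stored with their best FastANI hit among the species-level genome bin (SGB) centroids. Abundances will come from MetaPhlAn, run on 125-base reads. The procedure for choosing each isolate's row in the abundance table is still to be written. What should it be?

Comments: You need to find an item in a table that another tool has organised. The best match by your own measure needn't be where that tool puts it, because the tool attends to other features. Here the stored hit summarises the whole genome, while the rows are defined by markers. Using the hit directly could make a fibre responder look absent, or credit it with another species' response.

Whole bins can disagree in this way even within one database release, so let the profiler confirm each row:

1. Using the profiles' release, provisionally accept hits above 94% identity and 30% aligned fraction.
2. Select all failures, and random genomes from every bin. Three to five each is an untested starting point.
3. Simulate 125-base reads from each genome at tenfold coverage.
4. Profile them with the cohort's software version, database and settings.
5. Keep agreeing labels, and relabel bins that unanimously return one alternative. In mixed bins, profile and assign every member.
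6. Give failures their profiler label, excluding any still unassigned.
7. Record both labels, and join on the final identifier, including any group suffix.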